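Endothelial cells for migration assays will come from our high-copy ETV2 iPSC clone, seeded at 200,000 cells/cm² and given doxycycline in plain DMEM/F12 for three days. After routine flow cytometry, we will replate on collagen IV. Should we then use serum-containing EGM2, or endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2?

Review: A rich supplement in a forced differentiation caught my eye, because ingredients that support growth can interfere with a change of identity. Standard B-27 contains insulin, which can lower endothelial purity during ETV2 induction. That effect is unexplained and inconsistent across labs, so read your planned day 3 flow result to check how your own induction performs.

To hinder induction, however, insulin must be present during it. Yours arrives afterward, when it is acceptable and the task is to regain cell numbers. Take the serum-free option, which tends to give more cells and slightly higher purity than EGM2. Replate at about 30,000 cells/cm² and use ordinary B-27.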